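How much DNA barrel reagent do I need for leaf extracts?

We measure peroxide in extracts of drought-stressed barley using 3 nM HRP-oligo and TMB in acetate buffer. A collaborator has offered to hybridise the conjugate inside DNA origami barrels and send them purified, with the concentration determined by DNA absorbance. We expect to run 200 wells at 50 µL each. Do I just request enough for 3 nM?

Ask for a trial aliquot first. The label will tell you how many barrels you have, including empty ones, but you need to know how quickly they make colour.

Open tubes at pH 5 can be about five times less active per mole than free conjugate with o-phenylenediamine, and TMB can fare worse. How much reflects vacancies and how much reflects slower enzyme is unclear. Yet closed, well-loaded cages can boost turnover about nine- or tenfold with ABTS at pH 7.5. The evidence points both ways and the reason is untested, so find out what your barrels do.

1. Request several capture strands per barrel, since having only one can cost about threefold in rate. Even four do not ensure a match to free enzyme. Get samples from separate loadings.

2. Also request barrels without capture strands, some untouched and some exposed to conjugate and then purified. The latter show whether residual free HRP is supplying your signal.

3. Mix the untouched barrels with 3 nM conjugate as your benchmark. Keep pH, salts, peroxide, extract and TMB solvent the same throughout.

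4. Alongside it, try loaded barrels at about 0.3, 1, 3, 15, 30, 60 and 120 nM.

5. Subtract blanks from the early, linear slopes and divide each by its concentration. The barrel value over the benchmark value is r. This number decides your request, and it already accounts for vacancies.

6. Work at 3 nM / r, after checking that this gives enough colour at your normal endpoint.

7. Your wells total 10 mL, so they need 30 / r pmol. Add pilots and reruns, and have your collaborator divide by purification recovery.

If they need a provisional figure today, 300–600 pmol before extras allows for ten- to twentyfold lower activity. That is only a budgeting guess, to be replaced once you have r.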